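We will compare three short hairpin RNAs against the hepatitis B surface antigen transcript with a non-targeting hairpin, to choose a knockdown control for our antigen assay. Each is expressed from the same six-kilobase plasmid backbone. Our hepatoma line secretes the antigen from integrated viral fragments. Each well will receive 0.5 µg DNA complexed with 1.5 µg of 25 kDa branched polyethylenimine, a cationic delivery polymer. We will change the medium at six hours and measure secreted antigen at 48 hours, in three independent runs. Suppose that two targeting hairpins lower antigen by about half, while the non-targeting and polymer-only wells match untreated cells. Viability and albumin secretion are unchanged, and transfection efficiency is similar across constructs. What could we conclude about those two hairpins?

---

Less antigen in the medium could mean less transcript, fewer cells or poorer secretion. Branched polyethylenimine can damage cells, so general toxicity is the first alternative to consider. Yet viability and albumin secretion are unchanged, and polymer-only wells match untreated ones. Losing enough cells or secretory capacity to halve the antigen would hardly leave all those measurements intact.

Could the delivery material lower antigen more selectively, by binding the particles or provoking a response to foreign DNA? Free polymer behaves differently from polymer complexed with DNA, so the polymer-only wells cannot settle that alone. The non-targeting wells, however, receive the same backbone, DNA mass and polymer dose, and changing a short hairpin within six kilobases barely alters the charge or size of the complexes. Those wells show no decrease, and transfection efficiency is similar, so delivery does not explain the difference.

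That leaves effects of the hairpin sequences themselves. Either could silence an unintended host gene, but two different hairpins would then both have to lower this particular antigen by accident while sparing albumin and viability. Action on their shared target is much simpler. The third hairpin's failure does not weaken that reading, since hairpins vary in processing and in access to their sites.

We might also ask whether integrated viral fragments make suitable targets. They produce ordinary messenger RNAs that reach the cytoplasm, where RNA interference acts, so viral replication is unnecessary. A reduction of only half is reasonable too, because untransfected cells keep secreting, and antigen released between the medium change and the onset of silencing remains in our sample.

We can conclude with good confidence that both hairpins specifically reduce secreted surface antigen by about half under these conditions, most likely by knocking down the intended transcript. Either is a suitable knockdown control for the assay, and the selection can go ahead as planned.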